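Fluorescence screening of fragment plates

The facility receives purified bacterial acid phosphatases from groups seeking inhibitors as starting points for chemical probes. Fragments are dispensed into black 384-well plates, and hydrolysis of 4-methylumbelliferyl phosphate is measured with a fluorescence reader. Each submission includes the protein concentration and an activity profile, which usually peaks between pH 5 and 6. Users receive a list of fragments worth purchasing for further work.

Screening only at peak activity is customary, but can lose inhibitors: a ligand may stimulate there and inhibit at pH 8.

1. Plate every fragment at pH 5.6 and pH 8, because neither result predicts the other.
2. Extend slow incubations within the linear range, so that both conditions remain usable.
3. Stop both plates at the same alkaline pH, because product fluorescence depends on pH.
4. Subtract blanks and divide by same-pH vehicle rates, since baseline activities differ.
5. Keep inhibitors from either plate without averaging, which could cancel opposite effects.
6. Repeat any reversal, because supporting evidence is limited.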